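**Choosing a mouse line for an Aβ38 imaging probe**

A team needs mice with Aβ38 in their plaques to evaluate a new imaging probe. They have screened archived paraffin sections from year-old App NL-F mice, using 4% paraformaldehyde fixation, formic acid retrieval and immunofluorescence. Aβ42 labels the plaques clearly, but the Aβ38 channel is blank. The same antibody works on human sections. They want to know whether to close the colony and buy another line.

**Likely cause.** The blank channel may come from tissue preparation, so keep the colony for now. In NL-F mice, Aβ38 can be undetectable after paraformaldehyde (PFA) and formic acid yet visible after Bouin's fixation. Neither apparent control excludes this, because human plaques tolerate the treatment and Aβ42 staining changes little.

**Remedy.** Repeat the screen on newly collected brains.

1. Make Bouin's fluid with 15 parts saturated aqueous picric acid, 5 parts 37% formaldehyde and 1 part glacial acetic acid. Never let picric acid dry, as it becomes explosive. Davidson's fluid also gives solid plaques in NL-G-F mice but is untested in NL-F.
2. Perfuse a few age-matched mice with PBS. Immediately put one hemisphere in Bouin's and the other in PFA for one day. About twenty tissue volumes at room temperature is a reasonable start. Set aside any tissue for nucleic acids beforehand.
3. Give each hemisphere an hour apiece in 70%, 80% and 90% ethanol, three absolute ethanol baths and three xylene baths. Embed and section at about 6 µm.
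4. Dewax and apply 98% formic acid for four minutes. Do not rely on citrate autoclaving to rescue the archive, as it is a poor substitute.
5. Double-label Aβ38 and Aβ42, and stain further sections with an N-terminal Aβ antibody.
6. Image each pair with the same settings, comparing Aβ38 signal and plaque borders. Check cores with thioflavin S on neighbouring sections without formic acid.

**Decision.** If Aβ38 appears in the Bouin's halves, the line remains a candidate and the archive gave a false negative. If both halves are blank, the case for changing lines is stronger, although absence is not proved. The evidence is qualitative and cannot predict how much signal will return. If no new tissue can be obtained, record the negative result as possibly artefactual.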